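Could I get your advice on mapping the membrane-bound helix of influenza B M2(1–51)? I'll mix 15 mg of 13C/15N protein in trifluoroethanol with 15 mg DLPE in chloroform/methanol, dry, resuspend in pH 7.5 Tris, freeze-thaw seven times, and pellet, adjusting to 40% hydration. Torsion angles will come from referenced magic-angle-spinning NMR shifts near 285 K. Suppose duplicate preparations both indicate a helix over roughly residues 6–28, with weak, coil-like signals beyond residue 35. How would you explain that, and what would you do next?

The first thing I notice is DLPE at 285 K. It melts at around 303 K, so your protein will sit in an ordered bilayer with only twelve-carbon chains. Could that impose a different backbone structure? Residues 6–28 make 23 residues, or about 35 Å of helix. Ordered chains are extended and PE packs tightly, so I'd estimate a hydrocarbon core of roughly 30 Å. That's a small mismatch, easily accommodated by a modest tilt or by the helix ends sitting among the headgroups. Breaking backbone hydrogen bonds inside a membrane costs much more. The lipid might adjust tilt, packing or a terminal residue, but I wouldn't expect it to change which stretch is helical.

So I'd take your result at face value. Residues 6–28 form the transmembrane helix of the channel, including the proton-selective His19 and gating Trp23. Beyond residue 35, coil-like shifts indicate a disordered tail in this construct. The weakness fits too, because motion averages the dipolar couplings that cross-polarisation relies on, while a spread of conformations broadens the peaks.

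Next I'd run an INEPT-based spectrum alongside cross-polarisation at a warmer temperature, where a mobile tail should give sharp signals at random-coil positions. Then I'd prepare a matching sample near pH 4.5 and compare the backbone, His19 and Trp23 shifts, to see how the helix you've mapped responds when the channel is activated.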